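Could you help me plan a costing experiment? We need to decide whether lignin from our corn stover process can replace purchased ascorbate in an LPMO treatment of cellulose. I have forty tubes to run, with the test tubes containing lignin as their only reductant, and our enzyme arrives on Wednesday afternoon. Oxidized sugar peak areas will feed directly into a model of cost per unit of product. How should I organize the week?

Most people would mix the solids with buffer on Tuesday and keep them warm, hoping to draw out the phenolics that seem to shuttle electrons. Yet that wait can reduce product even with nothing discarded, making lignin look too expensive in your model. Soaking and rinsing it can leave almost no activity.

Spend Tuesday labeling tubes and weighing dry lignin. Once the enzyme is in hand, assemble everything in one sitting: lignin at 10 mg/mL, phosphoric acid swollen cellulose at 2% w/v, and 25 mg LPMO per gram of cellulose. Work in small groups so each tube gets enzyme equally promptly. A late delivery postpones the entire setup.

Shake for 24 hours at pH 5 and 50 °C if that suits the enzyme, alongside enzyme-free and donor-free blanks and 1 mM ascorbate. Expect ascorbate to yield more, and base your costs on these fresh reactions.

The timing penalty is lightly documented and not every lab sees it. If your process requires a holding tank, mimic it in replicate with equal enzyme exposure. Accept that step only if blank-corrected held area over fresh area approaches or exceeds one.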